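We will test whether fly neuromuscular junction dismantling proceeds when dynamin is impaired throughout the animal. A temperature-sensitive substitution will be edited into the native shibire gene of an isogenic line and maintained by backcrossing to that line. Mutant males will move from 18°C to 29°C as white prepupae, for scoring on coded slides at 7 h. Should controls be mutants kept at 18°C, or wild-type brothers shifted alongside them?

Expectation could sway the scoring, but coded slides deal with that.

Comparing siblings of different genotypes can mislead when one group inherits a separate stock's peculiarities along with the intended change. In the glial version of this experiment, repo-GAL4 alone can arrest half or more of junctions, and UAS-only siblings conceal it.

Here there is no driver, insertion or second stock. The brothers share one background and differ at the edited site, so the ordinary sibling comparison is sound. Mutants kept cool would develop more slowly, making them a poor match at 7 h.

1. Cross heterozygous females to males of the parent line at 18°C.
2. Shift male white prepupae together, and genotype them after dissection.
3. Score Dlg and HRP separately, noting developmental stage.
4. Compare mutants with their wild-type brothers.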